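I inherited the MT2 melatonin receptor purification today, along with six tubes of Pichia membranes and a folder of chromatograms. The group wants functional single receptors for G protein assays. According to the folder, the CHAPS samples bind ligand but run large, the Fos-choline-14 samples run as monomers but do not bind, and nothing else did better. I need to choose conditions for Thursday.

I'll combine the two, resisting my urge to taper off Fos-choline-14, because letting CHAPS dominate invites oligomers back. I'll extract with 0.25% Fos-choline-14 and 0.1% CHAPS, then keep both at 0.1% through the columns. That leaves CHAPS well under its 0.5% critical micelle concentration, which is fine because its partner makes the micelles. These numbers are established only for MT1, so I must assay my own monomer fractions. If they need adjusting, I'll leave Fos-choline-14 alone and find the least CHAPS that keeps them binding.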